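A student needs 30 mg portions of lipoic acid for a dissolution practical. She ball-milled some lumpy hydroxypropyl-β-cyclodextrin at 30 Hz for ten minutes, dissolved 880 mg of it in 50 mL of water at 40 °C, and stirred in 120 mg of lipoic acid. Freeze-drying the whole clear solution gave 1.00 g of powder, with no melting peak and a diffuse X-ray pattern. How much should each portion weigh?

Start with a mass balance. The drug in a product equals the drug added multiplied by the fraction R that comes through processing intact. Loading is therefore R × drug added ÷ final powder mass, and each portion weighs the desired dose divided by that loading.

R can fall far below one when a fragile, low-melting compound is milled with its carrier, because colliding balls heat and shear it locally. Thermal and diffraction measurements can miss this, so such powders need an assay before any dose is calculated.

Here, only the cyclodextrin went through the mill. The lipoic acid was added afterward and met only warm water and freeze-drying, and the entire solution was dried. It experienced no impacts, so there is no milling loss to correct for or investigate, and R can reasonably be taken as one, subject to the ordinary content check for any new batch.

The usual calculation applies. Loading is 120 mg ÷ 1,000 mg = 0.12, and 30 mg ÷ 0.12 = 250 mg. She should weigh 250 mg per portion and proceed with the practical.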